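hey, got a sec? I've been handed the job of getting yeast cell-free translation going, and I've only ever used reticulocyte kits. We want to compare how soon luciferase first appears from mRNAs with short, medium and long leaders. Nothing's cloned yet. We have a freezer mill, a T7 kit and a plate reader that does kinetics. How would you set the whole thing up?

Sure! I'd get the extract working with one control mRNA first.

1. Harvest 2 to 4 litres at OD600 1.5, mill frozen in HEPES/potassium acetate/DTT buffer, clear at 30,000 g, desalt on G-25 and freeze aliquots.
2. Put unstructured, AUG-free leaders of roughly 50, 300 and 1,000 nt before NanoLuc, sharing the first 45 nt and start context. Exclude UCC and ACCAC, which can accumulate in long unstructured designs and repress translation. Their effect on lag is uncertain, so check a second, unrelated long leader. Transcribe PCR templates encoding poly(A), cap, and check on a gel.
3. Add ATP, GTP, amino acids, creatine phosphate, creatine kinase and RNase inhibitor. Titrate magnesium (1 to 4 mM) and potassium (100 to 200 mM), skipping nuclease treatment.
4. Equilibrate with substrate at 25°C, add about 10 nM mRNA and read triplicates every five seconds.
5. Extrapolate the linear rise back to baseline for the lag, since a fixed threshold makes dim mRNAs look late.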